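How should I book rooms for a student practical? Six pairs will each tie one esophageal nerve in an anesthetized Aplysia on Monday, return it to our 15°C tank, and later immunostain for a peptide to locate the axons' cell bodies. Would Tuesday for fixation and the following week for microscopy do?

Best answer: That timetable gives the nerve one early chance to respond. When the allowance suits only fast processes, "not yet" gets recorded as "never". Impatiens buds seem to resist gene transfer after the customary two or three days with Agrobacterium, yet accept genes when given six.

Your overnight allowance fits fast axonal transport, but staining in this nerve is unchanged after one day and unreliable after two. Students with perfectly good knots would think they had failed.

Book fixation for Thursday, 72 hours after surgery, and fix overnight. Have each pair compare both segments with the untied nerve. Tell them to look for fading, because peptide may not pile up at the knot. The segment that dims is the one separated from most of its cell bodies.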